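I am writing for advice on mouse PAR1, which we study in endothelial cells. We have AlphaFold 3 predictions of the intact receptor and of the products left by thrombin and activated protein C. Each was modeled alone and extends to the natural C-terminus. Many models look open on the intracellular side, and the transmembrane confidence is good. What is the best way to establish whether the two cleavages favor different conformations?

Predict them again without the C-terminal tail before interpreting that opening. AlphaFold 3 can insert the tail into the effector cavity as a substitute partner. Even a low-confidence tail can bias the helices, and deleting it afterward repairs nothing.

The effect is poorly quantified, so count your insertions and compare those models with the remainder. Then cut every input at one position just after helix 8, checking that the helix folds and a neighboring cut agrees. Omit the signal peptide, begin each product at its cleavage site, and record N-terminal docking.

Run 20 seeds of five models per form and length. Measure Cα distances for generic positions 3.50 to 6.36 and 5.58 to 8.47, and two across the ligand pocket. Plot each pair as a two-dimensional histogram with active and inactive references.

Opening that goes away implicates the tail, while remaining opening may reflect docking or training bias. Now compare the truncated forms. Their frequencies are not equilibrium populations, so test any differences with G protein and arrestin recruitment assays.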